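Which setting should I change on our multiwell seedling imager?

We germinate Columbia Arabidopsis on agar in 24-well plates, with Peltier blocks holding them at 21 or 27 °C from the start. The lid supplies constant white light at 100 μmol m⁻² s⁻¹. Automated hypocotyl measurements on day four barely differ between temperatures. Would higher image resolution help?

Best answer: Sharper images cannot recover elongation that CRY1 is suppressing. Match lid brightness to your schedule and day length. Under constant light or long days, use about 10 μmol m⁻² s⁻¹ when warming from germination. At 100, run four cool days, then warm half the plates for four. Short days can allow roughly tripled length at 150 without pre-growth. These values are provisional, so check several intensities with wild type and *cry1*. Expect the mutant's percent response to lead under your present settings but trail after dimming or pre-growth.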